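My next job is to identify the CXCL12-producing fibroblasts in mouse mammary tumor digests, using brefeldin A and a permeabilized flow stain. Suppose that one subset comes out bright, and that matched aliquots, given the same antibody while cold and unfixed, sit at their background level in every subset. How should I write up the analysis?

I would distrust the bright subset if protein on the cell exterior could explain its signal. That is the trouble in digested B16-F10 melanoma, where CD34-low αSMA-low fibroblasts owe most of their CXCL12 staining to the surface.

But my unfixed aliquots measure exactly that pool, and in this case they are at background throughout. There is no appreciable external protein to inflate anything, so the permeabilized signal reflects CXCL12 within the cells. I'll gate against its background control as usual and report the bright subset as the producer identified by this assay.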